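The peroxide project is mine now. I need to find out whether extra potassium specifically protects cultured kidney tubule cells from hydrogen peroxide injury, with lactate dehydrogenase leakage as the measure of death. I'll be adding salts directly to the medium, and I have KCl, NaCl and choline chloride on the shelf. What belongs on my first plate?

Ordinarily I'd compare the salts at 50 mM, but one high dose can conceal different potencies. In amoebic killing of human cells, the controls themselves protect, and NaCl can nearly equal KCl. Whether peroxide injury behaves that way needs checking, so I'll run each at 12.5 and 50 mM against peroxide alone. If a control protects, I'll titrate all three plus potassium sulfate, matched for potassium. I'll call the effect selective only if the potassium salts share a half-inhibitory concentration clearly below those of the controls.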